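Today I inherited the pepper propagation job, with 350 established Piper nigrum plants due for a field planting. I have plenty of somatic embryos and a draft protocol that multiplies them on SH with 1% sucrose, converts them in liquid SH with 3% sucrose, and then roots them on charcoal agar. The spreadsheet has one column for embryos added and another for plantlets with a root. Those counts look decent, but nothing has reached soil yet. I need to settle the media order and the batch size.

A count of rooted pepper plantlets hides root quality, which depends largely on the conversion sugar and governs survival in soil. With sucrose I should expect weak taproots and the loss of roughly half my plantlets, charcoal notwithstanding. Glucose should give stout, branched roots and very few losses.

So I'll convert in full-strength, hormone-free liquid SH at pH 5.8 with 30 g/L glucose as the only sugar. Each 250 mL flask gets 50 mL and about 50 mg of torpedo to cotyledonary embryos, shaken at 25°C under 16-hour days. I'll renew the medium on day 15, pot well-rooted plantlets directly around day 30, and bag them for 15 days. My stocks stay on 1% sucrose, since 3% glucose suppresses multiplication.

This advice rests on narrow, growth-room evidence, so I'll first follow three flasks of each sugar through our own hardening. The spreadsheet needs columns for taproot thickness, branching, glassiness and survival. For the better route, my embryo requirement is 350 ÷ (conversion fraction × survival fraction).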